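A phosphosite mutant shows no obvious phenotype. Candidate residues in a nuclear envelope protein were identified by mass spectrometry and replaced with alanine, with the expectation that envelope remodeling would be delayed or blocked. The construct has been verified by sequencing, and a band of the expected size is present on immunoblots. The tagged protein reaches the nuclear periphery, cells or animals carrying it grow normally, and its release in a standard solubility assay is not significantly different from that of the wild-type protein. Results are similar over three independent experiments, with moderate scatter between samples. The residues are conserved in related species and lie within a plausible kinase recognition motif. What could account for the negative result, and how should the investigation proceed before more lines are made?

The likeliest explanation is that the assay misses a brief, local or partial effect. Normal growth and bulk solubility are both compatible with delayed remodeling. The possibilities, in order, are these:

1. The relevant stage is diluted out. If only 5% of cells are remodeling, even a complete block disappears into the scatter. Use synchronized material or time individual nuclei by live imaging.
2. Wild-type protein masks the defect. If the endogenous gene remains, deplete its product and test a resistant construct at near-native levels.
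3. Extraction is too harsh or too mild. Titrate salt, detergent and time until about half the wild-type protein is released, with phosphatase inhibitors present.
4. Other sites or pathways compensate. Check the mass spectrometry coverage for gaps, and retest under partial kinase inhibition to expose a weak contribution.
5. The sites do not control remodeling. Conservation and a kinase motif do not establish function.

Start with live imaging and a Phos-tag blot of staged wild-type and mutant samples, including phosphatase-treated and kinase-inhibited controls. If the protein normally moves into the nuclear interior, as worm lamin does at meiotic entry, also compare rim to interior intensity in single confocal planes of unextracted nuclei, since the remaining sites might allow extraction without normal redistribution. A persistent stage-specific band shift in the mutant points to additional sites and justifies mapping them for a new line. If the shift disappears, timing and distribution are normal and the assay detects a known delay, these sites are probably dispensable. Check the confidence interval before concluding that, since three scattered experiments can exclude only a large effect.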